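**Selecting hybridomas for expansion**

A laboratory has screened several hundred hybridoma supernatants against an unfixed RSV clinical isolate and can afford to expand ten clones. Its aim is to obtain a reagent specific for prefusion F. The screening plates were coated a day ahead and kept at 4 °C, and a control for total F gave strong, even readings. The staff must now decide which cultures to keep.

Screening absorbances arise from whichever epitopes survive plate preparation. Many RSV isolates are less stable refrigerated than at 20 °C, and a sensitive isolate can lose much of its prefusion signal within a day while total F holds steady. Ranking these wells could therefore discard the desired clones. Unless the isolate is known to withstand cold, rescreen on plates coated for one to two hours at 20 °C and used at once. Because evidence for immobilized virions is lacking, confirm the coating with a prefusion-specific antibody such as AM22.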